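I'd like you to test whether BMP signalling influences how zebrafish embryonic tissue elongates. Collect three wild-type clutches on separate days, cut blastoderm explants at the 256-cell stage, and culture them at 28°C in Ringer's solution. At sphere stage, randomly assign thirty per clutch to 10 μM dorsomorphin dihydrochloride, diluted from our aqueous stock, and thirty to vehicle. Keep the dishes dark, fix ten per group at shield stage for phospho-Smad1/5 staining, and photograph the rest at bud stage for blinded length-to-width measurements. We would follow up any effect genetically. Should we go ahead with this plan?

My main hesitation is that dorsomorphin inhibits more than BMP receptors. At 10 μM it can also act on AMPK, VEGF receptors and other kinases. These explants have no vasculature, so the vascular effects hardly worry me, but some interference with Nodal signalling is plausible, and elongation depends on Nodal. Rounder explants could therefore mislead me even if phospho-Smad1/5 falls. That would be serious if the drug were our final evidence, but the genetic follow-up will test this attribution better than a second inhibitor would.

The dihydrochloride also brings acid with it, although only about 20 μM, which should be negligible in the usual HEPES-buffered Ringer's. The stock is aqueous, so I have no solvent effect to consider. The compound absorbs light, but dark dishes make photodamage unlikely. Ringer's itself supplies calcium that supports healing and adhesion, and it contains no serum factors that might activate the pathway or proteins that might bind the drug.

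Cutting removes the yolk and its signals, and may leave explants with different shares of maternal dorsal determinants. I expect variable elongation as a result, but randomizing at sphere, after healing, spreads that across both groups. Treatment then leaves roughly two hours before shield, probably enough to suppress signalling, and the staining will tell me whether a negative result simply reflects poor inhibition. Fixing ten leaves twenty per group in each clutch for blinded measurement. With three independent clutches I could miss a subtle change, but I should see whether a substantial one repeats.

I would go ahead as written. The plan can show whether the drug lowers BMP signalling and alters elongation, which is what we need to know before investing in the genetics.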